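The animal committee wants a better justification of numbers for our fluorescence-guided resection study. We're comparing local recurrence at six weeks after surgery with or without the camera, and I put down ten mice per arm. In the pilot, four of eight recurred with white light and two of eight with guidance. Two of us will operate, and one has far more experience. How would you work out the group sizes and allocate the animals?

Ten per arm is too few. For recurrence of 50% versus 25%, with 80% power and a two-sided alpha of 0.05, you need 58 mice per arm by the usual normal approximation. Allowing for 10% loss, I would request 66 per arm, or about 74 if you plan on a continuity-corrected or Fisher's exact test. Ten per arm gives roughly 20% power at best.

Your pilot difference rests on just two mice, so justify the effect as the smallest worthwhile benefit and show how the numbers depend on it. A fall from 50% to 30% needs about 93 evaluable mice per arm, to 20% needs 39, and to 10% needs 20.

Have each surgeon operate on equal numbers in both arms, so experience cannot masquerade as a camera effect. Randomize within surgeon in small blocks of varying size, balancing tumor size and mixing treatments across cages and days. Have a colleague reveal each assignment as late as possible, ideally after the white-light resection if guidance is an additional inspection. The less experienced surgeon should practice both procedures first.

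Define recurrence, exclusions and the handling of early deaths in advance, and blind the assessor. Analyze with logistic regression including treatment and surgeon. You won't have the power to show whether the camera helps one surgeon more.

If those numbers are impractical, consider a model with more frequent recurrence, since 80% versus 40% needs about 23 per arm. Alternatively, use a continuous endpoint such as residual tumor bioluminescence, where a difference of one standard deviation needs 17 per arm, although that answers a different question. If ten is your ceiling, present it as a feasibility study.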